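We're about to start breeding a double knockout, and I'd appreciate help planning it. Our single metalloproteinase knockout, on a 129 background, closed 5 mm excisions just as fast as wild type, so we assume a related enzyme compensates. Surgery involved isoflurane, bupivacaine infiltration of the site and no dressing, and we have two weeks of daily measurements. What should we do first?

First retest the single knockout, because there may be no compensation to explain. Infiltrated bupivacaine can suppress early closure well beyond the nerve block and wipe out a true genotype gap. Neither equal dosing nor normal closure dates rule this out.

The literature is inconsistent, so let your colony answer it. Randomise both genotypes to saline or bupivacaine in one cohort, all receiving another vet-agreed analgesic. Over days 0–5, estimate the saline genotype gap minus the drug gap, with a confidence interval. If bupivacaine slows wild types and closes that gap, it was hiding your phenotype.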